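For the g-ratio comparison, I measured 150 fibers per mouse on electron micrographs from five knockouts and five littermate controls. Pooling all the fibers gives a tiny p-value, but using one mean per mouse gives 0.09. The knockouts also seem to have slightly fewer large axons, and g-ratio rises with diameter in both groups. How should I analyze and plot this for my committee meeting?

Treat the mouse as your experimental unit and report p = 0.09. Fibers from one animal aren't independent, so the pooled p-value greatly overstates the evidence. You should also adjust for diameter, because having fewer large axons lowers the knockouts' mean g-ratio, which could hide thinner myelin or mimic thicker myelin.

1. Fit a mixed model. In R with lmerTest, use g ~ genotype * diameter_c + (1 + diameter_c | mouse), where diameter_c is axon diameter minus its overall mean. The genotype term gives the difference at average diameter, and the interaction tests whether it changes with size. Use Kenward-Roger degrees of freedom, log diameter if the relationship curves, and drop the random slope if the fit is singular. Add litter if the mice were paired.

2. Cross-check it simply. Fit a line for each mouse, read off the g-ratio at one common diameter, and compare those ten values with a t-test. The result should broadly agree.

3. Test axon size separately. Compare each mouse's median diameter and proportion of large axons, labeling this as exploratory because you noticed it in the data.

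4. Make three panels. Show the ten mouse means with the group difference and its 95% confidence interval, then g-ratio against diameter with faint points and one line per mouse, and finally each mouse's cumulative diameter distribution.

Present both the unadjusted and adjusted results, whichever way they fall. If the interval includes both zero and a difference that would matter, call the result inconclusive and bring a power estimate based on the variation between mice. More animals will help far more than more fibers.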